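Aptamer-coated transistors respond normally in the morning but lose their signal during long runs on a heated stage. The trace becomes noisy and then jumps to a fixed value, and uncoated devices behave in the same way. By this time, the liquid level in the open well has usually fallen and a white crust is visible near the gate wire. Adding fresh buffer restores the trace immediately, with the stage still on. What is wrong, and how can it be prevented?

The well is evaporating until the gate wire loses contact with the liquid. As the meniscus recedes, contact becomes intermittent, which gives the noise. Then the gate floats and the trace sticks at a fixed value. The crust is dried buffer salt. Since uncoated devices do the same and buffer restores the signal while the stage is still hot, neither the aptamer nor heat damage is to blame.

I would make these changes, in this order:

- Cover the well. Use a coverslip or silicone lid with small ports for the gate and pipette, and plug the dosing port between additions. If much condensation collects, warm the lid slightly above the stage temperature.
- Add more buffer and clamp the gate deeper. Keep its tip 2 to 3 mm below the surface if the well allows, without touching the chip.
- Humidify the surrounding air. A small enclosure with a dish of warm water works, provided condensation stays off the contact pads.
- For runs of many hours, use a closed flow cell if a lid is not enough. Feed it prewarmed, degassed buffer so that bubbles do not break the circuit. A mineral oil overlay is simpler, but it can foul electrodes and absorb hydrophobic targets.

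Before the next run, rinse off the crust with deionized water. If the gate is Ag/AgCl, check it against a good reference electrode and rechloridize or replace it if the potential wanders. Then run a covered blank for the full duration at working temperature. A steady level and trace confirm the fix.

Replace evaporated volume with prewarmed deionized water, or exchange the whole solution, because topping up with buffer accumulates salt. Treat the data leading up to each failure cautiously too. Losing 20% of the volume raises salt and target concentrations by 25%, which changes charge screening and the potential of a bare Ag/AgCl wire well before the trace drops out.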